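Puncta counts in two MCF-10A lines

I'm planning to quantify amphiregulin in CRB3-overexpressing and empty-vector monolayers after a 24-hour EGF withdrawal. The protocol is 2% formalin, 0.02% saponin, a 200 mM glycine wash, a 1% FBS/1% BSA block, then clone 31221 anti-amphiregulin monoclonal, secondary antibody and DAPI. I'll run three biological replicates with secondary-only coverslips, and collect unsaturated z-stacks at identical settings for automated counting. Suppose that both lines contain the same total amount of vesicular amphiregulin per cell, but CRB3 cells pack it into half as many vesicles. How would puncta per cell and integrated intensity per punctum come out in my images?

Formalin fixes amphiregulin in place, and saponin opens cholesterol-containing membranes so that antibodies can reach it. Each labeled vesicle then appears as a spot whose background-subtracted intensity, summed through the stack, is roughly proportional to its accessible amphiregulin. With unsaturated images and identical settings, spot number reports how many vesicles you can resolve, and integrated intensity reports their relative load.

Could some spots be antibody bound to something else? To hide a twofold difference, those spots would have to make up a large share of the count. Blocking limits general sticking, and your secondary-only coverslips will reveal spots caused by the secondary antibody or autofluorescence. They don't test the primary, but nothing here suggests that this monoclonal recognizes another abundant vesicular protein. A modest background shared by both lines would only soften the contrast. For example, ten stray spots added to true counts of 100 and 50 would move the ratio from 0.50 to about 0.55.

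You should therefore see about half as many puncta per cell in the CRB3 line, each with about twice the integrated intensity of those in the empty-vector line. Summed punctate intensity per cell should be about equal. The fuller vesicles may also look larger, so their peak pixel brightness need not double. Average each measure within each biological replicate, and compare the lines using those three pairs of values.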